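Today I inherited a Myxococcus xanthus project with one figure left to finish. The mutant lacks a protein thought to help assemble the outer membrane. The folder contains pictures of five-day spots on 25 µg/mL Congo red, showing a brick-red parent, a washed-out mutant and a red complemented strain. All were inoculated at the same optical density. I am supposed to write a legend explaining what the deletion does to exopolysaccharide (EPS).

These cells had to grow on Congo red, which can inhibit a mutant with a faulty envelope. Sparse growth could explain the color, and restored resistance could explain the rescue. My legend has to wait.

I will plate dilutions with and without dye, calculate each strain's with-dye/without-dye CFU ratio, and compare mutant with parent. I will also stain separate plates with calcofluor white and trypan blue, checking for equal growth and a faint EPS-negative control. If both stains are weaker, I can claim reduced EPS. If only survival drops, I will report dye sensitivity without detectable EPS loss.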